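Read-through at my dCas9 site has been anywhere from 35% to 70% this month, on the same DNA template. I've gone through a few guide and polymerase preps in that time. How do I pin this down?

My first suspect is the guide preps, acting through incomplete dCas9 occupancy, since every empty template counts as read-through. Sort this month's results by prep, then run the guides and polymerases from your highest and lowest runs in all four combinations, in duplicate on one day with one dCas9 aliquot. Measure occupancy by gel shift from the same reactions.

If read-through follows the guide and occupancy is below about 90%, requantify and refold the RNA, load it at twofold excess over dCas9, and titrate the complex to saturation. If occupancy is high, check the guide on a denaturing gel and gel-purify it or switch to a synthetic one. For PAM-distal approaches, also check whether some preps carry extra 5′ bases, such as a leader or tag. An unpaired tail can raise read-through even at full occupancy, probably by helping the guide peel off the DNA. One or two extra bases may not matter, so compare with an unextended guide.

If it follows the polymerase, suspect differing activity or copurifying factors such as GreB, which rescues backtracked complexes. Adding the same excess of GreB to both should narrow that gap. Otherwise, repurify or settle on one prep.

If it follows neither, look at dCas9 freeze-thaw history, NTP age, temperature and chase time. Read-through can creep up during the chase, so use single-round conditions and a fixed stop time.

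Quantify read-through as a fraction of the polymerases that reached the site, correcting for length if transcripts are body-labelled, and include a frozen reference guide and polymerase pair in every run.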